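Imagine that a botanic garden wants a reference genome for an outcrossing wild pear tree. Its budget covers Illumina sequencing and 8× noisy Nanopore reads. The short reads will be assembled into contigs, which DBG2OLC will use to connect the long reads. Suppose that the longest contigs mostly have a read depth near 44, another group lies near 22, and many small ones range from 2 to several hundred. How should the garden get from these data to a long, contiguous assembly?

The group at 22 sits at half the main depth, as expected when a tree's two chromosome copies differ enough to assemble separately.

Reads sample the genome roughly evenly. Sequence shared by both copies therefore gets depth D, here 44, and sequence private to one gets D/2. A repeat with n copies collapsed into one contig gets about nD, while error-derived fragments tend to be shallow.

DBG2OLC infers overlaps from the contigs that long reads share, so collapsed repeats might link unrelated reads, and tiny or shallow contigs might anchor badly. That mechanism is conjecture. The established part is that, in the inbred spider Stegodyphus dumicola with about 9× PacBio reads, filtering by depth and length produces a longer, less fragmented assembly. Should pear respond similarly, using every contig would cost sequence and contiguity. The check follows from this.

1. Plot depth against length to confirm D. A window of 0.5D to 1.5D gives 22 to 66.
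2. Prepare all contigs, those over 300 bp, and those over 300 bp within the window. Because 22 cuts through potentially real sequence, add a set with a lower floor, say 13.
3. Assemble each identically, starting from the spider-tuned `k 17 AdaptiveTh 0.001 KmerCovTh 2 MinOverlap 20 RemoveChimera 1`. Set `LD 0` to recompute compressed reads.
4. Compare total length and N50, the length at which pieces that long or longer hold half the assembly.
5. Duplication and misjoins can inflate these figures, so polish the best filtered assembly and the unfiltered one with all quality-passed short reads. Compare BUSCO conserved-gene completeness and duplication, short-read mapping, and how often several mapped long reads break off together.

The curator asks, "Can we count on this, and what if it doesn't work?"

You can't count on it for pear or Nanopore reads, and even in the spider it isn't shown to improve accuracy. If it gains nothing or harms quality, keep every contig. Otherwise take the length cutoff alone when it does at least as well, and both filters when they win.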